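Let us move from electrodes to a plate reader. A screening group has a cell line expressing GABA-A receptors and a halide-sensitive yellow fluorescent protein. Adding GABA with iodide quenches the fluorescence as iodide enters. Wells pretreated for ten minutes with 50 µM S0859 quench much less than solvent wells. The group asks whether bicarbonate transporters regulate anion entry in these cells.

This signal needs working GABA-A receptors, and 50 µM S0859 can suppress their responses entirely. Weak quenching therefore cannot implicate a transporter. The evidence is thin and comes from cultured neurons, so patch this cell line. With chloride fixed and pH strongly buffered, apply isoguvacine at several voltages and take the current-voltage slope as conductance. Compare 1 − g_drug/g_baseline with solvent rundown, then match any block with gabazine on the plate. Credit the transporter only when knocking it down also weakens quenching while leaving receptor conductance intact.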